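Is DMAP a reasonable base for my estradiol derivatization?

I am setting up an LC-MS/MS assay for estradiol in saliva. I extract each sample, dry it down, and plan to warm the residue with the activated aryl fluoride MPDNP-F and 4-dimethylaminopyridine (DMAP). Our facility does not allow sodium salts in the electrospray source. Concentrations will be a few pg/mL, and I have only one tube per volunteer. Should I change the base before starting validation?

Keep DMAP and go ahead with your validation. The base has to suit the reagent, and DMAP becomes a concern when estradiol is derivatized with a sulfonyl chloride, such as dansyl chloride or pyridine-3-sulfonyl chloride. There it can cost from about a third to over half of the product, so quinuclidine in acetonitrile is the better salt-free replacement for carbonate buffer. Your reagent is an activated aryl fluoride, and DMAP does promote its reaction with estradiol. Establish your quantification limit in spiked saliva as you normally would.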